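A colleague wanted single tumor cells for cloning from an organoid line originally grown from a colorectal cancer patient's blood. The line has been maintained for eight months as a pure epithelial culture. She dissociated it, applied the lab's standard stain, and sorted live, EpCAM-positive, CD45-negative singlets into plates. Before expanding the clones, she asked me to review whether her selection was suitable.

Her selection is suitable. Requiring CD45 negativity can lose tumor cells in fresh patient blood, where some carry CD45, possibly acquired from leukocyte vesicles. Her cells, however, have spent eight months without leukocytes. The CD45-positive fraction declines within days in culture, and nothing in these wells supplies more. A leukocyte lineage cocktail and extra collection gates would therefore have nothing to rescue. She should keep the live, EpCAM-positive, CD45-negative gate, confirm that each well started with one cell, and expand the clones as planned.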